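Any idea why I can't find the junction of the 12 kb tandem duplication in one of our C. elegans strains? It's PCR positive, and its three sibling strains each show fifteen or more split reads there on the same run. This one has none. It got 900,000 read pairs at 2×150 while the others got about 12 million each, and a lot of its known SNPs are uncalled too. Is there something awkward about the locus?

The locus is probably fine, and this strain just has too few reads. On a 100 Mb genome, 900,000 pairs at 2×150 gives about 2.7× coverage, against 36× for the siblings. Scaling down their fifteen split reads, you'd expect about one, and you'd see none roughly a third of the time. The uncalled SNPs fit that too, and the siblings show that the junction sequences and maps well.

What to do depends on what you need:

- If you only need the genotype, trust the PCR, provided it spans the junction and N2 is negative. Sanger sequencing the product will confirm that the breakpoint matches the siblings'.
- If you need genome-wide calls, get another 10 to 11 million pairs and merge the data. Requantify the library first, ideally by qPCR, and remake it if it's weak or full of adapter dimer.
- If you want to try the existing data, look for outward-facing pairs about 12 kb apart and compare normalised depth over the whole interval. A homozygous duplication should give about 215 pairs instead of 110, which is visible even at this coverage.

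Before paying for more sequencing, check the run's undetermined reads for this strain's indexes. If there was an index problem, demultiplexing again may recover the missing data.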